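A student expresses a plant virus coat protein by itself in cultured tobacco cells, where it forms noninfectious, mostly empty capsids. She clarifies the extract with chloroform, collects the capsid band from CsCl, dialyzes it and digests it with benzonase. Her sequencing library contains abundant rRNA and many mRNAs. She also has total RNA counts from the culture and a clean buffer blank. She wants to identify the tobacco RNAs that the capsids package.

Question 1. Can her present data identify cargo?

Answer. They cannot. Cellular RNA may withstand extraction, band beside capsids and resist digestion without being inside them. The blank tests only reagents, and total RNA does not reveal what survives purification.

Question 2. Which additional sample matters most, and how should she use it?

Answer. She needs the same gradient position from an equal number of identically processed cells lacking coat protein, even if no band appears. Ideally she prepares three independent pairs. She divides capsid counts per million by control counts per million and tests the counts in edgeR. Adequately detected transcripts enriched at least eightfold, with adjusted p below 0.01, make a sensible first candidate list.

Question 3. Suppose an mRNA passes and 18S rRNA shows no enrichment. What follows?

Answer. The 18S is indistinguishable from background, although nonselective capture remains possible. She should check both RNAs by RT-qPCR on equal fraction volumes, because proportions can conceal different amounts. To support enclosure of the mRNA, she should test whether opening the capsids makes it nuclease-sensitive, treating the control identically.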